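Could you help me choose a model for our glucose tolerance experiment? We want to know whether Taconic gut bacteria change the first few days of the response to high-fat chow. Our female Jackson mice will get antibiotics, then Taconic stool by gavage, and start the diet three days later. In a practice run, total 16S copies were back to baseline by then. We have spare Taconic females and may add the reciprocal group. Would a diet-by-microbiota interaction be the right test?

Yes, provided the microbiota is in place when feeding starts. Gavage needs roughly a week, even with caecal material. Instead, house each depleted recipient with one untreated Taconic female, which gives a donor-like community in about a day. Keep pairs together and house controls equivalently.

Your copy numbers would probably have recovered without any inoculum. Sequence pre-diet stool for gain of donor variants and loss of native ones, including antibiotics-only controls.

Pilot the reciprocal group separately for four weeks. Gavage sometimes works only one way, and you cannot count on co-housing to overcome that.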